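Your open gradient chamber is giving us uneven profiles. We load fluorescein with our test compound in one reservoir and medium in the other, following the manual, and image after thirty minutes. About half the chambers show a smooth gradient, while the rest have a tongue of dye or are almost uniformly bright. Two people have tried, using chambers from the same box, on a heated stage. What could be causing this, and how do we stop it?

The likeliest cause is unequal liquid levels. In an open chamber, a few microlitres of imbalance can push dye through the channel, producing a tongue or flooding it completely.

Image immediately after loading and every five minutes, with a few 1 µm beads added to reveal flow.

1. A tongue present from the start suggests imbalance or a loading surge. Level the stage, prefill with medium, remove bubbles, and fill both reservoirs gently and simultaneously with equal volumes.
2. Drift that develops on the stage suggests evaporation or convection. Prewarm the chamber and solutions, use a lid with humidification, and compare with an unheated run.
3. Failure only with compound present suggests a density or surface tension difference. Compare with fluorescein alone, and match the solvent, such as DMSO, in both reservoirs.

For your next attempt, combine these precautions and load on the stage, since carrying a chamber can slosh dye across. Check each gradient before using it.

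If flow persists, filling the channel with about 0.5% agarose blocks it while allowing diffusion, provided your assay tolerates a gel and a longer setup time. If dye alone still fails at room temperature, try another lot and send us the lot number and images, as a seal may be leaking.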